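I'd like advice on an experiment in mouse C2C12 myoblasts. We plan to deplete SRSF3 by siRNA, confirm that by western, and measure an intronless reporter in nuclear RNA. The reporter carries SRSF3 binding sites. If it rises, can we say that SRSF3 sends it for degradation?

Your western covers only SRSF3. In HeLa cells, this knockdown also lowers the nuclear exosome adaptor NEXT, so even a bound RNA might rise through lost decay machinery. That is reason to check myoblasts.

Blot the NEXT subunits RBM7, ZCCHC8 and MTR4, and measure a known mouse NEXT substrate in nuclear RNA. Knocking down the exosome subunit RRP40 should raise that substrate. If it does, and SRSF3 depletion changes neither substrate nor subunits, interpret normally. Otherwise, report direct and indirect routes as open until a test with NEXT intact separates them.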